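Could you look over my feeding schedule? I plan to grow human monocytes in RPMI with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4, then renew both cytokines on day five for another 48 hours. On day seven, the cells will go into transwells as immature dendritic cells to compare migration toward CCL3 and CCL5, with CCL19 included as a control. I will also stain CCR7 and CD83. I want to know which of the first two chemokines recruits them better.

Your cells are meant to be immature when they enter the assay, so your day-five feed is right. IL-4 becomes a problem when it stays on during maturation with TNF-α, where it cuts surface CCR7 by half or more and weakens migration toward CCL19. You have no maturation step, and IL-4 belongs in cultures being held immature.

Renew GM-CSF and IL-4 at your usual concentrations, and harvest gently on day seven, since rough handling can activate the cells. Stain an aliquot for viability, CCR7 and CD83. Expect both markers to be low and the response to CCL19 to be small, as is normal at this stage.

Load equal numbers of live cells into each insert, and test CCL3 and CCL5 over matching molar concentration ranges, because their best doses may differ. Include wells with medium alone for every donor and subtract those counts. Then compare the two dose-response curves within each donor. Go ahead with your schedule, keeping IL-4 at 25 ng/mL until harvest.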